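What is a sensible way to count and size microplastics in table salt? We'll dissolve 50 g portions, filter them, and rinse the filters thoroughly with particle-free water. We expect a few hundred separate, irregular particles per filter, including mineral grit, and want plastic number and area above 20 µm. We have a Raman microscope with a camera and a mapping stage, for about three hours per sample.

Best answer: Salt crusts would be most people's first concern, but your thorough rinse should remove them.

The harder matter is finding boundaries in limited time. Brief readings may identify the heart of an object while failing at its fringe. If only identified locations count, everything gets smaller and marginal objects are lost.

With a fast, clustered Raman map, the fringe is each fragment's weakly scattering rim. You could report too few plastics and far too little area, making the salt seem cleaner than it is. This doesn't show up in every lab, so compare one mapped field with the following method.

Let the camera count and measure, and let Raman identify. Photograph the clamped filter in darkfield, with more than about 50 pixels per smallest target. Threshold locally, in separate passes for large and small particles, and validate against hand-marked images. Then match about 20 s of signal from near each centre to a library, which for 300 particles means 100 minutes of acquisition. Check several spots on a few, and report the count and summed optical area of those confirmed as plastic.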